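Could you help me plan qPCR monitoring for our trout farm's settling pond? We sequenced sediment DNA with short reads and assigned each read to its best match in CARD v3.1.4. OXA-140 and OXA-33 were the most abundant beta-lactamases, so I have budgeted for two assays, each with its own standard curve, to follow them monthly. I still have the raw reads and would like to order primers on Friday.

Ordering now would probably buy you two assays for one gene. In that release, both entries are shortened duplicates of OXA-4, so its reads get divided between their names. Align the two references against the whole OXA-1 family and keep every full-length allele that contains them exactly. Do not default to OXA-1 because it is best known. Then assemble the sediment reads, compare the complete gene with those candidates, and map reads back to check the distinguishing positions. If they support OXA-4 alone, design one assay from that sequence, remembering that it may also amplify close relatives.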